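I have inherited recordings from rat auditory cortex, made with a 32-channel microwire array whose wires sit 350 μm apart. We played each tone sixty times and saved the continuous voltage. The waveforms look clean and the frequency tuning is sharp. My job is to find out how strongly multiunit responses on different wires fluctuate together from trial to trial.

The natural first attempt is to subtract the median, threshold and correlate. But the median removes only what the whole array shares. Leftover background can trip several wires together, inflating my correlations while the waveforms look fine.

So I need to whiten across wires before detection. I will high-pass at 300 Hz, drop dead wires and subtract the median to get X. From its covariance, C = EΛEᵀ, I form W = E(Λ + εI)^(−1/2)Eᵀ, with a tiny stabilizing ε. Because C should describe only background, I will mark events beyond 3σ in WX, exclude those times from X, and recompute C and W. After applying the new W to all of X, I will detect negative crossings starting at 6σ, reject deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Support for this is only qualitative, and comes from monkeys, so I will compare both pipelines. Coincidences within ±0.5 ms should approach chance, the partner's rate times 1 ms. If rates drop, I must match them before comparing correlations.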